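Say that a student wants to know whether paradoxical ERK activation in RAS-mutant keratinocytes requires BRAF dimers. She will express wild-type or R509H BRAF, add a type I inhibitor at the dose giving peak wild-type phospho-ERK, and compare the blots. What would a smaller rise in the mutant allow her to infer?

For simple binding, occupancy at free dose D is D / (D + K), where K is the dissociation constant. The response depends on occupancy and on what occupied BRAF does.

R509H raises K about four- to sevenfold for representative type I inhibitors on purified kinase domain. If a fivefold change held in cells, half occupancy would become one sixth, which could shrink the response without any dimer requirement.

Isolating dimerization therefore takes matched binding and absent dimers. She should compare affinities by tracer displacement, test for drug-induced dimers by BRET, and infer dependence only from a compound and mutant that satisfy both conditions.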